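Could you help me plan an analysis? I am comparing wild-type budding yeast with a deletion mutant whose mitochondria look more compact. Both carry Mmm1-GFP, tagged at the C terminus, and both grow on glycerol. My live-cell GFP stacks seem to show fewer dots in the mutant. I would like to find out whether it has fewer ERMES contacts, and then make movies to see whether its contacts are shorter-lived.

Change the reporter before collecting more data. About a quarter of cells with C-terminally tagged Mmm1 have dots that are separate from mitochondria and lack detectable partner subunits. Glycerol growth does not exclude this. The effect on a mean may be small, but you could spend whole movies following objects that are not contacts. How the frequency varies among strains is uncertain, so don't assume it cancels in your comparison.

1. In both backgrounds, tag the C terminus of endogenous Mdm12 or Mdm34, and add a matrix marker in another colour. This step matters most.

2. Image both channels through entire cells, with slices 0.2–0.3 µm apart.

3. Judge each dot in single slices, since projections can create false overlap. Accept dots at the mitochondrial edge. For a numerical cutoff, use the distances between the matrix signal and dots containing two labelled subunits.

4. If you cannot replace Mmm1-GFP, add the marker anyway and retain only associated dots, ideally verified with another subunit. For each genotype, give the percentages of dots excluded and cells affected. Label your existing measurements "Mmm1 foci".

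5. Compare the wild type with rough expectations of five or six foci in glucose, or nine in ethanol–glycerol. These are W303 values and may differ in your background.

6. If the mutant still has fewer, assess mitochondrial shape, dot intensity and subunit abundance. Loss of mitochondrial anchoring at the plasma membrane, for example, can halve the count while dots brighten and Mdm12 levels hold steady.

7. In movies, verify association in every frame, expecting movement of around 0.4 µm per minute. A new dot must last one minute. A merger or split needs one minute in each state and confirmation within a single plane.

Contacts may well outlast a 15-minute recording, so report such tracks as minimum lifetimes. Even verified dots do not prove membrane bridging or lipid transfer, and other tethers will go unseen.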